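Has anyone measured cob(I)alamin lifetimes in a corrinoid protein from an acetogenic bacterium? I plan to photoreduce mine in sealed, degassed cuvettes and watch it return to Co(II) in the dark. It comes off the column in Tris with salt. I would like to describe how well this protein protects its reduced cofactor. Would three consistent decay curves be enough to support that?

Three matching curves would establish the lifetime in your Tris solution. To say more, compare buffers. In the isolated B12-binding domain of Thermus thermophilus CarH and its H132A variant, anaerobic Co(I) turns into Co(II) faster in Tris than in phosphate, with wild type fully converted in around an hour in Tris at room temperature. Whether your protein behaves similarly is unknown, so you cannot assume that Tris is harmless or that phosphate will help.

Divide one preparation and exchange the halves thoroughly, one into phosphate and one into your Tris buffer. Match pH, ionic strength, temperature, degassing and illumination. In replicate sealed cuvettes, track Co(I) at 388 nm and Co(II) at 475 nm.

A reproducible difference in half-life tells you that buffer matters, without telling you why. In that case, adopt whichever gives slower decay. If the half-lives match, inspect your seals and degassing, because oxygen could hide a difference. Continued agreement leaves open that both buffers shorten the lifetime, but gives you no reason to switch. Then stay with Tris and report its concentration, pH and temperature alongside your result.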